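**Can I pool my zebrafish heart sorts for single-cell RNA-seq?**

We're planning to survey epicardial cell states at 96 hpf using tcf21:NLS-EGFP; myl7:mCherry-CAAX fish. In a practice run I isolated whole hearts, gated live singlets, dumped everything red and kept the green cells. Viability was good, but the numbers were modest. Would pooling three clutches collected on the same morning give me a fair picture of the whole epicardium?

**Best answer**

Pooling stage-matched clutches is reasonable, but your red dump matters more. With those transgenes, some epicardial cells on the ventricle are themselves slightly mCherry-positive. Dumping them selects by position in the heart, so your cluster proportions would probably exaggerate the outflow tract. Extra clutches won't correct that, and the surviving cells will still look convincingly epicardial.

Put a few intact 96 hpf hearts on a confocal first. Turn up the red sensitivity, step through individual planes so the underlying muscle doesn't fool you, and count green cells with and without red in each region. If the two-color cells are in the epicardium, sort live EGFP-positive singlets with the dim red ones included. Their proportion on the sorter should roughly agree with your images.

After sequencing, real epicardial cells should express genes such as postnb, wt1a and aldh1a2, whereas a strong sarcomeric program alongside those suggests a doublet.

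The evidence here is narrow and doesn't tell us how much you would lose, so repeat the imaging if you change age or reporters.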